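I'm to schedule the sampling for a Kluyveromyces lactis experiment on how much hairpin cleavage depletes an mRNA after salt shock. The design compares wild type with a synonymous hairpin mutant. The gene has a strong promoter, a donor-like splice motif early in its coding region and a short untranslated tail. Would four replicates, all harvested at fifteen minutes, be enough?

Before counting flasks, I should ask whether these strains differ in just one respect. Changing letters to silence one signal can create a different one, and replication only makes the resulting bias more precise.

If that donor is usable, the substitutions might give it an acceptor. In Saccharomyces cerevisiae this can weaken rescue, probably through spliceosome-mediated decay, so I would underestimate cleavage despite blocking it entirely. I also know, as a separate fact about that yeast, that this decay can pause after salt shock and resume within an hour. Neither is established for my species, but a fifteen-minute sample could look clean and misrepresent everything later.

So the allele gets checked before I fix the replicates. I'll scan the edit and flanks for new acceptor motifs and request a small in-frame deletion at the hairpin tip, with a test of protein function. My pilot will sample at zero, fifteen, thirty, sixty and ninety minutes, following full-length RNA, cleavage fragments and splice junctions. If the synonymous strain retains less RNA than the deletion, I'll disable the donor in it and in wild type, to see whether the shortfall specifically disappears. The replicates will go to an allele without new junctions.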